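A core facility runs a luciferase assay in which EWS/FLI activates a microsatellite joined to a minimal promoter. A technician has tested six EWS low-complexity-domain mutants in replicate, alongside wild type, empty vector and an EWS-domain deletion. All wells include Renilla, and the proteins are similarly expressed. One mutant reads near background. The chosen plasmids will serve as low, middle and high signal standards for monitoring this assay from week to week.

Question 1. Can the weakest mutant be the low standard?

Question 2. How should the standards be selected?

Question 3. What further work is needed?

Answer 1. A hasty report would call the weakest mutant "transcriptionally dead," which claims more than was measured. Mutants of this domain can be almost silent on a lone repeat while driving the native promoter as well as wild type does, and they can keep part of their endogenous function. When the aim is to learn which mutants still activate natural targets, the native promoter must therefore be screened alongside the repeat.

Here, though, the plasmids will be signal standards for the very assay in which they were tested. No result is being extended to another promoter. A mutant that reliably reads low on this reporter is a good low standard, whatever it does elsewhere.

Answer 2. The technician should use the ordinary analysis.

First, she divides firefly by Renilla for each well.

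Second, she divides that value by the mean empty-vector ratio on the same plate to get the fold induction, F.

Third, she places each mutant on a common scale using (F_mutant − 1)/(F_wild-type − 1), where empty vector scores zero and wild type scores one.

Fourth, she defines the background range from replicate variation in the deletion control.

Fifth, she picks a low standard in or near that range, a middle standard clearly separated from both extremes, and a high standard near wild type. Wild type itself can serve if no mutant qualifies. Among similar candidates, she takes the least variable.

Answer 3. She should repeat the transfections on separate days with independent plasmid preparations, then set acceptance limits from the observed variation. The cell line, DNA amounts and harvest time should stay fixed, and each tube's label should name the reporter used to assign its value. Cloning a native promoter or sequencing RNA from rescued sarcoma cells would not change the choice of standards, so she can proceed with the existing assay.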